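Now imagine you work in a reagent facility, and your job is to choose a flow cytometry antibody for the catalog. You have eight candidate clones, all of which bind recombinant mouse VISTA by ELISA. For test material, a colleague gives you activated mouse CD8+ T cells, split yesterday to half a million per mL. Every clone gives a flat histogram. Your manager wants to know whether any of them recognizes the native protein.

Before you discard eight clones, ask whether there was anything to bind. You might guess that activation turned VISTA off, but these cells can actually upregulate it. Yesterday's split is the likelier culprit. Seed them below about three million per mL, and expect surface VISTA to be gone within a day. Keep them crowded, and it lasts at least three days.

So start with fresh blasts, and after every wash, divide the live count by three million. That is your largest allowable volume in mL. Twelve million cells get four mL at most. Dispense 200 microliters per well into a 96-well plate, watch viability, and feed by swapping some medium at the same volume. Harvest just before staining.

Treat that cutoff as a starting value, because it comes from just one group. Check it on separate wells with an established VISTA antibody and an isotype control, before plating and on screening day. Once that reference is positive, a flat histogram tells you something about your candidate.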